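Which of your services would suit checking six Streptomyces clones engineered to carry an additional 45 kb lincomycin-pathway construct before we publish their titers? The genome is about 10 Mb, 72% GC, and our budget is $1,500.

I'm an AI assistant and don't offer laboratory services, but I'd order Nanopore whole-genome sequencing of all six clones plus the parent. At roughly $100 to $200 each, that should fit, but confirm the price for 10 Mb.

1. Supply high molecular weight DNA, since Streptomyces can resist routine extraction.
2. Request at least 50-fold coverage, assemblies and raw reads.
3. Check both integration junctions, construct integrity and chromosome-end deletions.
4. Estimate copy number from read depth, because assemblers can collapse duplicated pathways.

Spend any remainder on PCR-free Illumina sequencing of the parent and best clone to confirm small variants. PacBio HiFi is a good alternative if a facility can pool your samples within budget. Sequence the same stocks that gave your titers.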